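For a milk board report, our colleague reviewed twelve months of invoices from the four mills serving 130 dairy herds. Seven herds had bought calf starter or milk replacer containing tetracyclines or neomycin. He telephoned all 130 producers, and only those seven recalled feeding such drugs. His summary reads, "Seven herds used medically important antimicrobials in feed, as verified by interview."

Seven is a lower bound. A producer who bought premix from the veterinarian during a scours outbreak has no mill invoice for it and may never mention it by telephone. Perfect agreement cannot exclude such herds.

Before signing off, request prescriptions and sales ledgers from all clinics attending the 130 herds, including handwritten prescriptions and older ones still valid. Check each prescription against both mill deliveries and clinic sales, and add every herd with a relevant purchase. Meanwhile, write, "At least seven herds used these drugs; products supplied by veterinarians may have been missed."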